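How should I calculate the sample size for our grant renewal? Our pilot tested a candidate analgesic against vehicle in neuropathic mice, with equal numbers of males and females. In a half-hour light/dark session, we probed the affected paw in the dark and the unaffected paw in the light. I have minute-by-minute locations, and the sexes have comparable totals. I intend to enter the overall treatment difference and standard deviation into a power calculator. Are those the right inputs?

First find out whether the pilot measured avoidance in both sexes. Comparable totals can conceal females that never learned, which would roughly halve your effect and quadruple the calculated sample size. Compute percent time in light for the last five minutes minus the first five. Among vehicle mice, check each sex's mean change, confidence interval and individual directions. If both clearly rise and behave similarly, power on the pooled changes. If one doesn't, its drug result is inconclusive. Use the passing sex's numbers for that sex only, and budget for piloting a revised protocol in the other.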